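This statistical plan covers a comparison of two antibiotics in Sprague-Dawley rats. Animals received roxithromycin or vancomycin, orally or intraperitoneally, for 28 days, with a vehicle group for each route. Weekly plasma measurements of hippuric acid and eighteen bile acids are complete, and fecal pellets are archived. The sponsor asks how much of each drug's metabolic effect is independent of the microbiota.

Neither injected group qualifies automatically as a host-only reference. Roxithromycin enters the intestine, and even renally cleared vancomycin can reproduce the oral pattern when given intraperitoneally.

Estimate log concentration differences from the matching vehicle, allowing for day and animal, and read them as follows.

- Lower hippuric acid is expected in all four arms and cannot distinguish them.
- Higher taurine-conjugated primary bile acids point more specifically to intestinal exposure, but injected vancomycin may act without raising them.
- Recurring decreases in several secondary bile acids, within an oral-like profile, disqualify an arm as the reference.

Check fecal drug content and microbiota before calling any effect independent of bacteria.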